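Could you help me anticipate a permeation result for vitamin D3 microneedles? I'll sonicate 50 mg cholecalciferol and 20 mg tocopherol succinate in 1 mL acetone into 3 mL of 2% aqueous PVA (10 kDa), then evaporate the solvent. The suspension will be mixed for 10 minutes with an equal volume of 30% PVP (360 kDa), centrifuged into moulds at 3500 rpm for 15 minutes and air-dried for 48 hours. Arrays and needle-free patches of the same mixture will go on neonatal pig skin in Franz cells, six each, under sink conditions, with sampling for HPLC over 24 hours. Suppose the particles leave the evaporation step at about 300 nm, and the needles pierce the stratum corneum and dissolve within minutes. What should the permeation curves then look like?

Cholecalciferol is extremely lipophilic, so from a flat patch it will tend to lodge in the stratum corneum and pass only slowly into the watery tissue below. The needles bypass that layer and deposit particles in viable skin. Although they dissolve within minutes, the vitamin must still leave the particles and diffuse to the receptor, which takes hours.

Could moulding clump the particles enough to change that? They would have to meet and fuse into masses that no longer redisperse. Here they are coated with PVA and suspended in about 15% high-molecular-weight PVP, which is viscous enough to slow collisions greatly. Particles of 300 nm with a density close to that of the liquid will barely move in a 15-minute bench spin. Drying then immobilises about 70 mg of vitamin and tocopherol succinate in roughly 1 g of water-soluble polymer, so extensive fusion is unlikely. Modest clumping might slow release a little, but both formulations share the mixture and the drying, and the needles would still place their load beneath the barrier.

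The microneedle curve should therefore show a lag, roughly one to a few hours depending on skin thickness, followed by a sustained rise in cumulative permeation. It may still be climbing at 24 hours, as the deposited particles keep releasing and some vitamin from the baseplate enters through the channels. Expect only a fraction of the total load in the receptor, because much will remain in the baseplate or skin. The needle-free curve should start later and stay shallow, with early samples possibly below the quantification limit. The curves should separate progressively, with the arrays delivering clearly more vitamin D3 by 24 hours, plausibly several times as much.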